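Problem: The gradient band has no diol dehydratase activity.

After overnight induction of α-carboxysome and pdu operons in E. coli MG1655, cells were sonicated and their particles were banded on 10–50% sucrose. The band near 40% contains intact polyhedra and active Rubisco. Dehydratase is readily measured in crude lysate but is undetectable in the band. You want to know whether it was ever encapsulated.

Your carboxysome purification may have lost the Pdu compartments. Matching diameters and shared shell proteins do not ensure that the two populations are recovered together.

Start again with two aliquots of one unlysed culture. Purify one as before. Use the standard Pdu protocol on the other, including B-PER II and lysozyme lysis, clarification and pelleting at 20,000 × g. Modify neither protocol, and assay each product for Rubisco and dehydratase. Search the discarded fractions before concluding that encapsulation failed. Because this selectivity is unconfirmed in E. coli, include single-operon controls in both procedures.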